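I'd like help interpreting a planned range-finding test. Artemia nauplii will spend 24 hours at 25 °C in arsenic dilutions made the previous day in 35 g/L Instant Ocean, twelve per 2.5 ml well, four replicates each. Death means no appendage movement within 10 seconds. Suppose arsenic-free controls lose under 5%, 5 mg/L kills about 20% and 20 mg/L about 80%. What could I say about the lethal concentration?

My first thought is whether those deaths would really belong to arsenic, since twelve animals in a small volume of warm brine could draw down the oxygen. At this salinity and temperature, 2.5 ml holds roughly 17 micrograms of oxygen. A nauplius uses, as a rough estimate, a few hundredths of a microgram per hour, so twelve would need about 5–15 micrograms over the day. That could matter in a sealed, full vessel, but a shallow well is continually resupplied from the air, and Artemia tolerate fairly low oxygen. The controls share the same crowding and lose under 5%, so I see no reason to attribute much of the mortality to suffocation.

I also wonder whether the dilutions could change overnight. Arsenite and arsenate differ in toxicity, and a large conversion or loss would shift the result. However, arsenite oxidizes slowly in clean artificial seawater, and either form should remain dissolved at these concentrations. One day's storage is unlikely to matter much, although the result will apply to the form you used.

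That leaves the interpolation. Mortalities of 20% and 80% lie symmetrically around 50% on a probit or logit scale, so the midpoint on a log concentration axis is the geometric mean of 5 and 20, which is 10 mg/L. Correcting for control deaths of under 5% would raise that by less than about 1 mg/L. With 48 animals at each concentration, I get a rough 95% interval of 8–13 mg/L, somewhat wider if the wells disagree.

I would say that the 24-hour LC50 is bracketed by 5 and 20 mg/L and is probably about 10 mg/L under these conditions. Report it as a preliminary nominal concentration, naming the compound and stating whether the mass refers to arsenic or its salt. A definitive series such as 3.5, 5, 7, 10, 14, 20 and 28 mg/L would refine it.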